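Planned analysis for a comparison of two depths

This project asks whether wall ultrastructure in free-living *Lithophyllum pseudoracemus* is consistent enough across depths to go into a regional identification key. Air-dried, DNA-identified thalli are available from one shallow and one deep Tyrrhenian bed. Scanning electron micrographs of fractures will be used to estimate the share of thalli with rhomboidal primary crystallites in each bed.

Giving each thallus one score from its epithallus and meristem is standard, but could make a shared character look patchy. Within a thallus of this species, the hypothallus bears regular rhomboidal plates, whereas crystallites look irregular in the perithallus and often in the epithallus.

Laboratories have obtained mixed results on this contrast, so a pilot on a few thalli comes first. It will cover walls between filaments in all three tissues, with fracture and magnification matched. A reader given no tissue labels will score the frames, and rates of clear rhomboids will be compared.

All thalli will then receive the standard surface score, with distinct rhomboids accepted. For indistinct cases, the hypothallus will be tried before any absence is entered, preferably where prostrate cells overgrow an old conceptacle. Only outer crystallites seen face-on will be judged, because plates resemble rods from the edge. This follow-up is exploratory, as its benefit for identification is unproven.

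Mixing tissues could create an apparent depth effect. The decision about the key will therefore rest on same-tissue comparisons between beds.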